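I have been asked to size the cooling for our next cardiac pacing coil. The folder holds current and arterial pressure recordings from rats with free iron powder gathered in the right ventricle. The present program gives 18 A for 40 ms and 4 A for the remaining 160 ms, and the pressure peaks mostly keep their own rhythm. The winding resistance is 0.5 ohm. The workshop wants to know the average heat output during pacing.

Recordings like these arise when current between pulses keeps the powder pinned, so that it probably just presses on the wall instead of loosening and hitting it. I would be designing around a program that hardly paces. The 4 A must become zero for the whole 160 ms, even though some powder will escape.

Average heat is then current squared × resistance × fraction of time on, or 18² × 0.5 × 0.2, about 32 W. I will budget steady collection separately, and confirm synchronized pressure beats before sending the figure.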